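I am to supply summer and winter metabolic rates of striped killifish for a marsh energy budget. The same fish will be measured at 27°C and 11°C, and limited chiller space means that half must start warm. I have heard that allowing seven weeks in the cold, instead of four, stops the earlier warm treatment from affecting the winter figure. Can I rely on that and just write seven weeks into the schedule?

With only a month or so, Fundulus heteroclitus acclimated and tested warm first have lower cold metabolism than fish tested cold first, while warm rates are indistinguishable. If striped killifish match them, averaging the orders would leave my winter term dependent on the schedule.

Six to eight weeks is a sensible thing to attempt, but I cannot assume that seven will erase the difference. I need to see it work in our fish.

I'll hold about 15 spares at 11°C while 15 matched spares get warm acclimation, warm respirometry and seven cold weeks. Then I'll measure both sets cold on the same days and calculate a confidence interval for the difference. The budget needs no heat tolerance trials, so I'll add none. The main run will include constant-temperature controls and a temperature-by-order term, with the budget recalculated for each order.

We can tolerate about 10% error in winter metabolism. Seven weeks goes into the protocol if the interval sits inside that margin. If not, I'll run smaller batches, all starting with eight weeks cold.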